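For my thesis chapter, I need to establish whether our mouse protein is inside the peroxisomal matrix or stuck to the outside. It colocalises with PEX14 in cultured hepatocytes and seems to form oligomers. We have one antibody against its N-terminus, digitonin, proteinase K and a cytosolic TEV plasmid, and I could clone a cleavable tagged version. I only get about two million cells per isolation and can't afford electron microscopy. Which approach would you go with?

I would use digitonin permeabilisation with immunofluorescence. It tests the endogenous protein and needs only about 50,000 cells per coverslip.

1. Fix in 4% paraformaldehyde for 15 minutes.
2. Permeabilise parallel coverslips for five minutes with either digitonin (try 10, 25 and 50 µg/ml) or 0.2% Triton X-100. Keep later buffers detergent-free.
3. Stain for your protein, PEX14 (using an antibody to a cytosol-facing epitope) and catalase. A catalase antibody is worth borrowing, because the valid digitonin dose shows PEX14 but no catalase puncta.
4. Image with identical settings across three isolations. Puncta only after Triton indicate a luminal N-terminus, while puncta with digitonin indicate an exposed one.

Because that locates just one epitope, confirm by proteinase K protection in digitonin-permeabilised, unfixed cells. Use about 300,000 cells each for no protease, protease, and protease plus 1% Triton. Start with 50 µg/ml for 20 minutes on ice, stop with PMSF, and blot. A matrix protein stays full length until Triton is added, while PEX14 is digested in both. The Triton lane matters because oligomers can resist proteolysis by themselves. Carbonate extraction would exclude a membrane anchor.

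I would keep TEV as the fallback if your antibody performs poorly. Primary hepatocytes transfect inefficiently, cleavage before import can mimic surface exposure, and tagged subunits may oligomerise with native ones, complicating interpretation. Peroxisomes also import folded complexes, so TEV might ride in on its substrate and cut inside, though this is unproven. If you use it, make the released tag fluorescent and image where it ends up, with a known matrix protein as a control. A cleaved band alone would not show that your protein is outside.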